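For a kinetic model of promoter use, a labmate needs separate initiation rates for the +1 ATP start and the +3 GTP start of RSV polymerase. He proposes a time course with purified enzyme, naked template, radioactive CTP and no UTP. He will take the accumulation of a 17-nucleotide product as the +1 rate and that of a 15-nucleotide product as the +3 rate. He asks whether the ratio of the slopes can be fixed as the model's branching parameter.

Giving each start its own band is the usual approach, but here some +3 RNA reaches the length expected for +1. Anything up to the entire 17-mer slope could belong to the wrong branch, and a good fit would not reveal the error.

Before fitting, he should identify that band's 5′ end with γ-32P GTP, omitting UTP and phosphatase. The body-labeled time course must use identical conditions, since lowering GTP for labeling could change start choice. The body-label band ratio will indicate the exposure needed to detect γ signal in the 17-mer.

If signal appears, a first estimate of the downstream contribution is (17-mer γ signal / 15-mer γ signal) × 15-mer body signal × (labeled residues in the long downstream product / those in the short one). He can subtract this from the 17-mer body signal, but the correction's accuracy is unproven, so it should not set a fixed parameter.

If the γ label is convincingly absent, he can use the slope ratio, adjusted for label content. Otherwise, he should enter that +1-to-+3 ratio as an upper limit.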